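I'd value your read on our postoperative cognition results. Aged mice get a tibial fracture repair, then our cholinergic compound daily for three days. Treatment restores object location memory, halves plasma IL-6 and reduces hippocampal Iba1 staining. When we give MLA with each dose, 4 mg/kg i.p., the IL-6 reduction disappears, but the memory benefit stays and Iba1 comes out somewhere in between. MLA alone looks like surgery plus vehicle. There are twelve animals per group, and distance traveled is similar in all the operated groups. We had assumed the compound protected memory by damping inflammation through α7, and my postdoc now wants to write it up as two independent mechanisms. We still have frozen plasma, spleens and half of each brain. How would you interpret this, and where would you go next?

I wouldn't claim two mechanisms yet. MLA enters the brain poorly and clears quickly, so 4 mg/kg may have blocked peripheral α7 while sparing most central receptors. Memory protection apparently doesn't require lower plasma IL-6 at the time sampled, but could still involve α7 on neurons or microglia. Intermediate Iba1 settles neither.

Measure hippocampal IL-1β, IL-6 and TNF first, with splenic cytokines for comparison. Suppression that survives MLA only in brain would keep your original hypothesis alive. Use the remaining brain and plasma to measure both drugs, remembering that late collection can miss MLA and residual blood inflates brain levels.

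Central blockade with systemic MLA varies between labs, so check brain α7 occupancy by ex vivo binding in a few aged, operated mice. Next, compare systemic MLA with intracerebroventricular MLA or the brain-penetrant desensitizer NS-6740 at verified high occupancy, including blocker-only controls. Losing the benefit only with central blockade would implicate brain α7. If it survives, test α7 knockouts before proposing another target, especially as NS-6740 may spare anti-inflammatory α7 signaling.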